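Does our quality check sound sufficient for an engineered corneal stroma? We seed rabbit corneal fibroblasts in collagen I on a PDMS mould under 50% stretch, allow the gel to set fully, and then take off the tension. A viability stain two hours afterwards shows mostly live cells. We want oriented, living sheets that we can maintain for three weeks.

That stain comes too soon. Removing this much tension from set collagen can kill most embedded neurons by day 3 despite good early staining. Whether fibroblasts suffer likewise is unknown, but late release also buckles fibrils. Take the tension off when fibrils first appear, roughly five minutes after loading at room temperature, so they can align while the mixture is fluid. Then set the gel for 30 minutes at 37 °C. Check your existing and new sheets against unstretched ones on day 3, using both live/dead staining and a metabolic assay.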